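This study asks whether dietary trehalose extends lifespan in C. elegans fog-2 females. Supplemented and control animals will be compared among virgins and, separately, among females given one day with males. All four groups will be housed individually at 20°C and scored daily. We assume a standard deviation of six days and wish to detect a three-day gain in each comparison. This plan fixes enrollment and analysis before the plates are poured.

**Enrollment.** Each group requires 16 × (6/3)² = 64 age-related deaths for 80% power at two-sided 5% significance. We will assume 40% retention and enroll 160 per group. Mated groups will begin with 230 pairings, provisionally allowing for 30% failure.

A standard 10% margin would supply only about half the necessary deaths. Vulval rupture can remove over half of virgin females, whereas wall desiccation removes very few. Brief mating largely prevents rupture, but about half then succumb to internal hatching as their egg laying declines.

**Verification.** These expectations rest on limited evidence, findings differ among laboratories, and diet may change them. We will revise enrollment after following a pilot of all four groups until every animal has died.

**Analysis.** Rupture is defined as intestine extruding through the vulva. Every loss will be dated and tabulated by cause and group, since matching totals can hide different selection. Lifespan estimates will be reported as conditional on escaping rupture and hatching. Because censoring may bias the supplement's apparent effect, each comparison will be repeated counting both events as deaths.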